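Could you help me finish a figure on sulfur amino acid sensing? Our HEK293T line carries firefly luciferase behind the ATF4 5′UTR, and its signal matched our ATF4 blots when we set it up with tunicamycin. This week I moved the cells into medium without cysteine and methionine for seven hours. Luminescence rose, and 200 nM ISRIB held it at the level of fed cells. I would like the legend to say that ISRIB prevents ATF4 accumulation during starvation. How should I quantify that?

In cells deprived of cysteine and methionine, ISRIB can hold this reporter at baseline while endogenous ATF4 is only partly reduced. Your tunicamycin match therefore does not transfer. Starvation induces the reporter weakly, leaving little room to see a remaining response, so your legend needs a blot from starved cells.

1. Set up fed, starved and tunicamycin-treated cells, each with vehicle or ISRIB, in replicate.
2. Harvest for luciferase and an ATF4 blot together at seven hours.
3. Look at the reporter's fold induction before rescaling anything.
4. For each readout, calculate inhibition as (S − I)/(S − U), where S is starved, I is starved plus ISRIB, and U is fed. Distrust the value if S − U is close to replicate noise.

Show both values, and write the legend from the blot. Expect a band between the fed and starved levels. Provided the tunicamycin response is blocked, that band does not mean your ISRIB has gone bad. Evidence for this gap is limited to one line and dose, with unmatched harvest times, so you must measure its size yourself.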